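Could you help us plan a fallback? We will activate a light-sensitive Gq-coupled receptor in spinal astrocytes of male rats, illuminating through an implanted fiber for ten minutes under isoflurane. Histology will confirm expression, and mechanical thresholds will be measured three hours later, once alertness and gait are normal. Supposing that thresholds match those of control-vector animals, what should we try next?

Most people would blame lingering sedation, but your rats will have recovered before testing.

I would look earlier, because your stimulus arrives while the system is cut off from its usual traffic. Whatever acts only together with a second push tends to look inert in such calm. Dairy bacteria offer an example: strains that differ in self-digestion can be indistinguishable in plain buffer at 30 °C, where little happens, and separate at 37 °C.

Your missing push may be sensation from the paws. If so, you would underestimate what the astrocytes can do, and perhaps abandon a working tool.

When a Gq-DREADD activates these cells, touch and movement in the first minutes appear to steer the outcome. Nociceptive synapses potentiate with that input and become depressed without it, and dosing under anesthesia can prevent hypersensitivity long after waking. Whether light-driven activation behaves similarly is unknown, so test it before raising the power.

Habituate rats to the tether, then deliver the same illumination while they move freely, recording activity for at least 15 minutes. Run an anesthetized group alongside, with illuminated control-vector rats in both conditions. Compare changes from baseline at the same times. If the suspicion is right, thresholds should fall further, relative to controls, after awake illumination.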